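Scoring repeat lengths is meant to tell microbiologists which bacterial isolates make a working enzyme. A gene is called active if its run of repeated bases keeps the code in frame. Yet an in-frame version with one extra amino acid can lack detectable activity, for unknown reasons.

In general, meeting one condition for function leaves the others untested.

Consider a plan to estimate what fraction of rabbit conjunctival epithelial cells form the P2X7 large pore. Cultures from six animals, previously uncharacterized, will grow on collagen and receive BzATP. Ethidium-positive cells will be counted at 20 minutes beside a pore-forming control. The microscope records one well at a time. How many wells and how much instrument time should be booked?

This schedule rests on a lenient test standing in for a strict one, which inflates success by including cases that meet only the lenient standard. Ethidium entry corresponds to the intact reading frame, and passage of large cations to enzyme activity, although the cases share no mechanism. Extra replicates could simply make an overestimate more precise.

Ethidium alone does not demonstrate the large pore. Cells of a corneal line can match a pore-forming control with this dye while excluding the larger TO-PRO-3. Whether conjunctival cells do so is unknown, so the booking must allow for both dyes and their onset times.

For each animal, cross two dyes with two cell types and three treatments: vehicle, agonist, and agonist plus selective antagonist. These twelve wells, each imaged every few seconds for at least 20 minutes at 37°C, need four hours before handling time or duplicates. Book six such sessions, compare onsets with the control, and credit a culture with the pore only when both dyes show antagonist-sensitive uptake.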